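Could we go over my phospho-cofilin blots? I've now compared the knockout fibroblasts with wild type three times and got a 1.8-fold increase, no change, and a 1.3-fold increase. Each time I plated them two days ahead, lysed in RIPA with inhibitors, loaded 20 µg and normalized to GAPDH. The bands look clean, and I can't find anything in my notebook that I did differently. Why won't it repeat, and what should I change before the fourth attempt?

My best bet is that the cells were in different states at harvest. Phospho-cofilin responds to density, time since feeding and a few minutes of handling, which rarely reach a notebook. If the lines grow at different rates, two days can also leave them at different densities. Seed so both reach 60 to 70% confluence, feed at a fixed time the day before, and photograph each dish.

Next comes the measurement. GAPDH doesn't correct for changes in total cofilin and is often saturated at 20 µg. Normalize to total cofilin, using two-color detection or a parallel gel, and check loading with a total protein stain.

Dephosphorylation during harvest is also possible, even with inhibitors. Check that yours cover phosphatases, or better, take one dish at a time and lyse directly in hot SDS buffer.

Before growing anything, rerun all six leftover lysates on one 15% gel at 5 to 10 µg, with a dilution series to check linearity. If the ratios converge, the blotting was responsible. If they still disagree, it was the cultures or lysis.

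Then plan three or four matched experiments, including wild type treated with 10 µM Y-27632 for 30 minutes, which should lower the signal. Your results could fit a real increase of around 1.3-fold. If it remains erratic, try serum starvation followed by timed LPA stimulation.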